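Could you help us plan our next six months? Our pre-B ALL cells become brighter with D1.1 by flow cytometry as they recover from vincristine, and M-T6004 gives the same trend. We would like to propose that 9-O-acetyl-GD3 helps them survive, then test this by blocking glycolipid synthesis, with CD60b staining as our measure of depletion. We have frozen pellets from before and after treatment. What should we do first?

First establish which molecule increased, because both your target and your depletion assay depend on it. Agreement between these clones does not settle that. Both detect numerous proteins in pre-B ALL lysates, so staining could persist even after successful lipid depletion.

Split each pellet. From one half, extract lipids without base treatment and quantify 9-O-acetyl-GD3 by mass spectrometry. Lyse the other half in 1% Triton X-100, pH 7.4, and blot equal loads with both clones, anti-nucleolin and a probe for 9-O-acetyl sialic acid, which remains detectable on proteins after SDS-PAGE and transfer.

Watch particularly the bands around 75 and 100 kDa. The larger is attributed to sialylated nucleolin, though mainly from one line and only indirectly for D1.1. Verify yours by immunoprecipitating nucleolin and probing with each clone.

If the lipid rises, proceed with the inhibitor and monitor depletion in lipid extracts. If only protein signals rise, redirect the proposal toward glycoproteins. If both rise, pursue both, since flow cytometry cannot tell you how much each contributes.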